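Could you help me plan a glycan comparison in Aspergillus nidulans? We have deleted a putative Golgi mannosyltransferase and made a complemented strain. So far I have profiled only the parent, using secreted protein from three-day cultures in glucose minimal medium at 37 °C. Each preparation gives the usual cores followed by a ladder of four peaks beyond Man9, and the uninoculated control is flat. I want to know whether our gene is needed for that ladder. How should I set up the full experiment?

Keep your present medium and run the ordinary three-strain comparison. The choice of medium becomes a problem when the parent fails to make the product in it, leaving nothing for a deletion to remove. Och1-dependent glycans in A. fumigatus are an example, appearing in Sabouraud broth but remaining undetectable in minimal medium. Your parent already makes the ladder in minimal medium, so you can keep the benefit of its clean background.

1. Prepare a single batch of that medium. Inoculate independent cultures of the parent, mutant and complemented strain with equal spore numbers, and leave one flask sterile.
2. Incubate for three days at 37 °C, exactly as before. Note any marked differences in growth.
3. Filter off the mycelium and concentrate total secreted protein. Release N-glycans from equal amounts of protein with PNGase F, and label them as you did previously. Take an equivalent volume of the sterile medium through the same steps.
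4. Separate the samples in one session alongside Man5GlcNAc2 to Man9GlcNAc2 standards. Let each run continue well beyond the last rung of the ladder.
5. Check that the fresh parental samples show all four peaks and that every strain gives a strong core signal. This keeps a weak preparation from passing for a loss of large glycans.
6. Score each rung separately. It depends on your gene if it occurs in the parent, is missing from the mutant and sterile control, and returns in the complemented strain.
7. Establish what the affected peaks contain by mass spectrometry and mannosidase digestion, because their positions alone cannot tell you.

If the ladder persists in the mutant, the gene is not required for it under these conditions. A second enzyme might cover the same reaction, so that result would still leave open whether your protein is active.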